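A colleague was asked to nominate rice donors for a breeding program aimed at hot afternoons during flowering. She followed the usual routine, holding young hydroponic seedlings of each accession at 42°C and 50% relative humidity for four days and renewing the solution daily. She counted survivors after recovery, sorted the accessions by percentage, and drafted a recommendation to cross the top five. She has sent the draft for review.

The chamber's 50% humidity at 42°C imposed a vapor pressure deficit of about 4.1 kPa for four days. Under that demand, shoots can die of dehydration however often the solution is renewed. Her leading accessions may simply be those that transpire least.

She should repeat the assay with high and low scorers at both 50% and near-saturated humidity, where survival will probably improve despite weaker evaporative cooling. After piloting a duration that leaves some plants alive and some dead, she should run three independent experiments with about 50 seedlings per group and ten days of recovery. Leads that contract in humid air point to water retention, whereas leads that hold suggest other defenses. Because the evidence behind this expectation is slim, she should also record leaf temperature and water content.

The distinction affects the crosses. Flowering rice can lose fertility in daily heat without wilting, and cooling may matter more then, so a water-saving donor might offer nothing. The nominations should wait for the humidity comparison and a direct test of fertility under heat.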